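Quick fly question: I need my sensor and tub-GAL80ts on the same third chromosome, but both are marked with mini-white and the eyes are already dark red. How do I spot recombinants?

Use PCR on single candidate males, since eye color won't reliably separate one mini-white from two when it's already dark.

1. Cross the two stocks and collect virgin females carrying the sensor over tub-GAL80ts. Recombination happens only in females.

2. Cross these to males with a white background and third chromosome balancers, such as TM3/TM6B.

3. Collect balanced sons and discard the white-eyed ones. Count them first, though, because they are the reciprocal recombinants, so their frequency estimates that of the class you want.

4. Cross about 30 red-eyed males individually to balancer virgins. Favor the darkest if you can see a difference, which is easiest in freshly eclosed flies of matched age.

5. Once larvae appear, remove each father and do a single-fly squish prep. Run PCRs for GAL80 and the sensor's fluorescent protein, with both parental stocks as controls. A male positive for both is a recombinant, because he got only one third chromosome from his mother.

6. Establish balanced stocks from two or three independent positives, following the recombinant chromosome by its eye color.

Thirty males is usually plenty if the insertions are at least 10 cM apart. If white-eyed sons are only a few percent, screen 100 or more. If you see almost none, the sites are too close, and using a second chromosome tub-GAL80ts will be quicker.

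If you'd rather skip PCR and the sensor is under UAS control, cross each candidate to a strong GAL4 driver and raise progeny at 18 and 29°C. Recombinants give fluorescence at 29°C but little or none at 18°C. Sensor-only lines glow at both temperatures, and GAL80-only lines at neither. Run this test on your final stocks anyway, since it confirms that both transgenes work.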